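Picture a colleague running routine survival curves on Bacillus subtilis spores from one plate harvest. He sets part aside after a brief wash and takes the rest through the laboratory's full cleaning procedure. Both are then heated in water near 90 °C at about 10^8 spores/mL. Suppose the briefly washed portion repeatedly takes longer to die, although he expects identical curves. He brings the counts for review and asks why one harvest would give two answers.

Most people would first measure core water, calcium dipicolinate or germination rates, hoping to find what changed. Those measurements will not settle this. Resistance falls with purification even though none of them detectably changes.

His result is what happens under these conditions. Crude plate-grown B. subtilis and B. cereus spores die more slowly than their purified counterparts in dense aqueous suspension at 90–93 °C. The difference is weaker with liquid-grown spores.

The reason is unknown. Debris or soluble protein may protect the crude spores. It is also possible that handling alters the spores, with lengthy purification sensitizing them or preheating raising the apparent resistance of crude stocks. His counts cannot distinguish these explanations, so he should not write that debris shields the spores. Each curve describes the preparation that produced it.

If he needs only one preparation, he can record its cleanup and growth method, keep both constant, and use its own curve. If a hold or conclusion requires treating the two as interchangeable, he should establish the gap properly.

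1. He should split two independent harvests into his crudest and cleanest working preparations, allowing about a week for full purification and several days for the curves.
2. He should bring them to the same viable count, with the same preheating and storage time.
3. He should run paired curves at his working temperature, in his working liquid, as far as the reduction he needs.
4. He should read the times at that reduction, without extending an early slope along a curve that may bend.

Agreement well within his safety margin would justify one curve for that range of purity. Disagreement between harvests would call for the slower curve until more are tested. If the gap persists beyond replicate variation, his first move should be to standardize cleanup, base the hold on the slowest-dying relevant preparation, and check that it delivers the kill in the actual process.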